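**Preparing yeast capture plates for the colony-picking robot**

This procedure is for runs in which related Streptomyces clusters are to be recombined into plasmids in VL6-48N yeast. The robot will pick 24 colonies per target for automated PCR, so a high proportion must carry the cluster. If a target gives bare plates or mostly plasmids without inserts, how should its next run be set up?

Standard 50 bp hooks miss some clusters, and long arms alone can fill the robot's wells with empty vector.

1. Flank the whole ADH1 promoter–URA3 cassette with 1 kb boundary arms, because the promoter–gene gap takes only about 130 bp.
2. Linearize at a short linker in that gap, so that rejoining restores URA3 expression.
3. Transform spheroplasts with vector and genomic digest, selecting for the backbone marker on 5-fluoroorotic acid. Reclosed vector kills its host, while capture removes URA3.
4. Run PCR for each end and the middle, since some background survives. Archive the triple positives.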